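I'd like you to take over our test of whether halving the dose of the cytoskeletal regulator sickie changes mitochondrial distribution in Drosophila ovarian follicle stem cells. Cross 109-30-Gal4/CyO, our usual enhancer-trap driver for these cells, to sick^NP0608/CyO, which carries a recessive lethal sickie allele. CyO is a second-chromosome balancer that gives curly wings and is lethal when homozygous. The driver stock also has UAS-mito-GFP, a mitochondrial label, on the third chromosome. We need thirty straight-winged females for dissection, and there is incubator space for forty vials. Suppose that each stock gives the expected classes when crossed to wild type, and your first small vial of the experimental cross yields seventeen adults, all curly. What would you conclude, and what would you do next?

Your cross should give one straight-winged fly for every two curly ones, since CyO homozygotes die. The chance of seventeen curly adults is then two thirds to the seventeenth power, or about one in a thousand. Even in a small vial, that makes bad luck a poor explanation.

A faulty stock or dominant lethality is hard to reconcile with the normal outcrosses. Nonvirgin mothers could contribute extra curly offspring, but any successful mating with the intended males should still give straight wings. Delayed emergence remains possible and will show itself as the vial finishes, although that too would mean something is wrong with the combined genotype.

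So why would two chromosomes be tolerated separately but not together? An enhancer-trap driver is an insertion, and it can disrupt the gene whose expression it reports. Yours is kept over CyO, which is consistent with its chromosome carrying a recessive lethal. If 109-30 sits in sickie, the missing flies have two damaged copies, and we have accidentally performed a complementation test. Any rare survivors from forty vials would then be the wrong animals for studying a halved dose.

There are two serious alternatives. The chromosomes might share an unrelated lethal. Also, I know NP lines to be Gal4 enhancer traps themselves, so combined Gal4 expression could be toxic, though two drivers are usually tolerated. Both explanations predict that the driver will survive over an unrelated sickie lesion lacking Gal4, whereas an insertion disrupting sickie predicts the same missing class.

I think it likely, though unproven, that 109-30 is itself a sickie allele, and I would not scale up. I would cross it to an independently derived, Gal4-free sickie null or small deficiency and score about a hundred offspring, while mapping the driver insertion by inverse PCR. If those results implicate sickie, your usual driver controls are already heterozygous mutants, and I would collect the thirty females using a follicle stem cell driver located elsewhere, comparing the Gal4-free allele with wild type.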